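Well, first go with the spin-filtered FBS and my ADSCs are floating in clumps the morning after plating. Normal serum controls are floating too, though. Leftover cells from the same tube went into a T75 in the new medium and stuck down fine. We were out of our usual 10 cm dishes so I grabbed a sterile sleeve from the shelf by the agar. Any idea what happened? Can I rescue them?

You almost certainly picked up bacteriological Petri dishes. They look just like tissue culture dishes, but the untreated polystyrene is hydrophobic, so ADSCs can't get a grip and stick to each other instead. Both serum groups are floating, while the same cells attached in the T75 in the new medium, which points squarely at the plastic. Check the sleeve for "TC-treated". If the label is gone, a drop of water will bead up much more on a spare dish than on treated plastic.

They are probably rescuable if you move them today, since ADSCs usually survive a night as aggregates. Keeping the serum groups separate, collect the medium, rinse each dish with PBS to recover stragglers, and spin at 300 g for 5 minutes. If the clumps come apart with gentle pipetting, replate directly. If they are tight, wash in calcium- and magnesium-free PBS, give them about 5 minutes in TrypLE or trypsin at 37°C, pipette gently, then add medium and spin again. Don't force the last small clumps apart or strain them out, because they will usually attach and cells will crawl out of them.

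Count with trypan blue and seed around 5,000 to 8,000 live cells per cm² on treated plastic. T75s are a fine substitute, with about a third more area than a 10 cm dish, or use T25s if recovery is poor. You should see attachment within four to six hours and spindle shapes by tomorrow, when you can change the medium to remove dead cells.

If viability is below roughly 70%, or most are still floating tomorrow, expand the healthy T75 or thaw another vial. I'd use that T75 to restart any serum comparison or vesicle collection anyway, because a night in aggregates can change what ADSCs secrete. The rescued cells make a useful backup once they have had a passage to recover. Mark the rest of that sleeve "bacteria only" before it goes back.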